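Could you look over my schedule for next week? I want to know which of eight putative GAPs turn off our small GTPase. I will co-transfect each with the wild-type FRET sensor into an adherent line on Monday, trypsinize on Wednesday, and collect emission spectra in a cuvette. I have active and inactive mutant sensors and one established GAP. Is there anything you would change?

Read the cells while they are still attached. Trypsinization alone can take a sensor from nearly fully active to baseline, as it does for TC10, making real GAPs look inactive. That evidence covers one sensor in one line, so first compare yours attached and detached. For each preparation, use acceptor/donor ratios to calculate (R − R_inactive)/(R_active − R_inactive), with R from sensor alone and identically handled mutants. Screen where this is near one and your established GAP lowers it. If detached cells sit near zero, save that preparation for finding GEFs.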